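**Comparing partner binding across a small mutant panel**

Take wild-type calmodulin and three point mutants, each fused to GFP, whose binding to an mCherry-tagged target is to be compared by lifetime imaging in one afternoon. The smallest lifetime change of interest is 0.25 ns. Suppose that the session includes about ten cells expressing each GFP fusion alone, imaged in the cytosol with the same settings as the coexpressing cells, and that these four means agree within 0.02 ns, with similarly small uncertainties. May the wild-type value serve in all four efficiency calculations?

The detail that matters is the agreement among the four acceptor-free lifetimes. Their spread is less than a tenth of the smallest effect of interest, and it applies to the session, compartment and settings of the binding measurement. A shared reference is appropriate.

Sharing causes trouble when a variant's unquenched lifetime differs appreciably from the reference. That can happen in a normally functioning construct whose mutation is far in sequence from the tag, and the offset can be large enough to erase or mimic the FRET signal. In the present case, direct comparison excludes an offset of that size, so the ordinary analysis applies.

1. Select cytosolic regions in the coexpressing cells by the same rule used for the cells expressing GFP fusions alone.
2. Fit all decays with consistent treatment of background and instrument response. Calculate the amplitude-weighted lifetime of each cell as Σaᵢτᵢ/Σaᵢ, where aᵢ and τᵢ are the fitted amplitudes and component lifetimes.
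3. Average the wild-type donor-only cells to obtain the common reference, τD.
4. For every coexpressing cell, insert its lifetime τDA into E = 1 − τDA/τD.
5. Summarize E and its uncertainty for each variant. Compare cells with similar donor and acceptor expression, since the supply of target affects the fraction of donors bound.
6. Report the four donor-only means with the efficiencies, so that readers can see the basis for using one value.

The error introduced by sharing is easily estimated. For a donor lifetime near 2.5 ns, a reference that is off by 0.02 ns moves the efficiency by less than one percentage point. A lifetime change of 0.25 ns corresponds to about ten points. Separate references would therefore leave any difference of the size sought intact, and there is no baseline discrepancy to follow up with emission spectra.

Use that afternoon's wild-type donor-only lifetime for all four calmodulin constructs.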